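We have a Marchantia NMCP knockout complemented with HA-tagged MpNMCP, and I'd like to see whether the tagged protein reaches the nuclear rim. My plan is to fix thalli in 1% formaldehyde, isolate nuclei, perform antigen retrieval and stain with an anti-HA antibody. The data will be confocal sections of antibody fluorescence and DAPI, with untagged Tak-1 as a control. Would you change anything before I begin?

Your fixation can stay as it is. The time to worry is when using DNA FISH to see the male sex chromosome repeat in thallus nuclei lacking NMCP. Routine formaldehyde hides that signal in the mutant, so both genotypes need 0.1% for a comparison. You are detecting the tagged protein with an antibody, with no DNA hybridization involved, and 1% formaldehyde followed by antigen retrieval works for that purpose.

Fix the tagged line and Tak-1 together, isolate their nuclei and attach them to slides. Carry out your antigen retrieval, block, and incubate with anti-HA. Wash, add the fluorescent secondary antibody, wash again and counterstain with DAPI.

Image both lines at identical settings, using Tak-1 to judge nonspecific staining. Choose nuclei with intact outlines, take a section through the middle of each, and draw an intensity profile across it. Peaks of HA fluorescence at the edges of the DAPI signal, absent from the control, indicate enrichment at the rim. Go ahead with 1% formaldehyde and retrieval.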